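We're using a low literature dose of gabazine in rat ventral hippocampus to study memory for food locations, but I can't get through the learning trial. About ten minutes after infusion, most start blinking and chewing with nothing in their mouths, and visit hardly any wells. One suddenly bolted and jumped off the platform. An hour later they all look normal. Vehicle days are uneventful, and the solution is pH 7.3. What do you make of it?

These are most likely seizures. Blinking and empty chewing are classic limbic signs, and the bolt was probably wild running as the activity spread. The ventral hippocampus is very seizure-prone, so even a published low dose can be too much. Pause the infusions, agree a seizure plan with your vet, and don't count those trials as memory data.

Your dose is probably just above threshold in these rats, but rule out a dilution error by rechecking units and dose per side, then making fresh stock. Spread to the ventricle, amygdala or entorhinal cortex is the other candidate. Check placement with dye in an affected rat, and adjust the coordinates or volume if needed.

Restart in a few rats at a tenth of the dose, giving 0.3 to 0.5 µl per side over two minutes. Double it at sessions several days apart, watching for an hour in a padded enclosure, and stay below any dose causing staring, chewing or wet-dog shakes. Record EEG if possible, since invisible seizures also impair memory, and use fresh animals, since these may be partly kindled.

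If there is no clean window, you could pilot picrotoxin, but even a nominally subconvulsive 100 to 150 ng per side there can cause wet-dog shakes, reduced exploration and occasional full seizures. Tolerance varies, so start well below that and check it in your own rats the same way. With either drug, confirm normal well visiting on a walled platform before testing memory, since poor sampling can look like forgetting.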